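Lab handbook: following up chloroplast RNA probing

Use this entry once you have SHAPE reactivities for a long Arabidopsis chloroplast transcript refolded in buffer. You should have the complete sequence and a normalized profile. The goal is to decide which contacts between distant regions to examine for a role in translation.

1. Fold the whole transcript with reactivities, then without. They report its majority conformation in buffer and can mask pairings needed in chloroplasts, even if you sample widely or tweak parameters.
2. Select the likeliest helices common to both folds and exclusive to each. A merged ranking buries the exclusive ones.
3. Retain candidates from the second fold despite reactive or locally paired strands. Their distant pairing may be brief or require proteins.
4. Check whether restoring a disrupted helix restores translation. This procedure rests on sparse evidence, so predictions need confirmation.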